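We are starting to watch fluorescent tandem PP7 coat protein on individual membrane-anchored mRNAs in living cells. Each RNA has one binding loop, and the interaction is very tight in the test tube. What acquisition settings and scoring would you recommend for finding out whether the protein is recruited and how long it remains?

Expect visits of roughly 3–4 s, with the same loop refilled repeatedly. Slow imaging misses these visits or merges them, whatever the test-tube affinity suggests.

Measure dwell with sparse labelling and frames about 0.3 s apart, bridging as few gaps as possible. Treat signal loss as dissociation if the RNA remains, laser power hardly matters and a weaker loop shortens visits.

Measure recruitment in separate, strongly labelled movies, taken every 2 s for 5 min. One colocalisation lasting at least 8 s makes an mRNA positive. Do not require continuous signal.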